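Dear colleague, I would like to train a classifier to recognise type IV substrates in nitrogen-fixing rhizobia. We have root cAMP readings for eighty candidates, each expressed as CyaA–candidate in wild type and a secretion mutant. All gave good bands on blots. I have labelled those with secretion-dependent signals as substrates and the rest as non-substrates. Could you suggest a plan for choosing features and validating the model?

Retest your negatives as candidate–CyaA fusions before training anything. Despite the usual C-terminal signal, some substrates need the reporter at their C-terminus for efficient delivery, and good bands cannot exclude this. Your model could otherwise learn which proteins tolerate your tag, and cross-validation against the same labels would hide the error.

1. Keep the controlled positives and relabel everything else "inconclusive".
2. Reverse each inconclusive fusion, retaining the promoter and backbone, with a stop codon only after CyaA. Do not use family representatives, since domain relatives can favour opposite orientations.
3. Check expression and assay both versions in both strains, alongside untreated roots, CyaA alone and a validated substrate.
4. Label a protein positive if either version reproducibly beats your background and falls clearly in the mutant. Never average the pair.
5. Reserve "translocation not detected" for two expressed negatives with sound controls, recording orientations and sampling times.
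6. Then select features and validate with whole families held out, excluding unresolved proteins.

Too few proteins have been compared to predict how many labels will change, so count the changes in your retest.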